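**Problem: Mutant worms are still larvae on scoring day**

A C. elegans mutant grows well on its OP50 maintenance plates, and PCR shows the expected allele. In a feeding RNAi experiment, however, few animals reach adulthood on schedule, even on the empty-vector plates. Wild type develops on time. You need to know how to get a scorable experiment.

Growth on HT115 reflects every mutation in a strain, including those that are nearly silent on OP50. No knockdown is required. For instance, the background *chca-1* copper-importer mutation in RB2355 causes about a twofold delay on HT115. Simply scoring later could leave you screening for modifiers of the wrong gene.

**Remedy:**

1. Outcross the stock and recover several homozygous lines.
2. Obtain an independent allele, ideally a CRISPR deletion in your wild type.
3. Plate bleached eggs of all these strains and wild type on OP50 and on pure empty-vector HT115. As little as 1% OP50 can make an affected line look healthier.
4. Record time to mid-L4 in three replicates of over 50 animals, allowing five days or more.
5. Keep lines that match the independent allele on HT115. If all lag behind it, suspect linkage and consider switching alleles.

Rescue by 10 µM copper chloride suggests copper deficiency, but use this only for diagnosis. The copper explanation rests on one stock and may not apply to yours. Delay shared by both alleles and rescued by the intended gene is your true baseline.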